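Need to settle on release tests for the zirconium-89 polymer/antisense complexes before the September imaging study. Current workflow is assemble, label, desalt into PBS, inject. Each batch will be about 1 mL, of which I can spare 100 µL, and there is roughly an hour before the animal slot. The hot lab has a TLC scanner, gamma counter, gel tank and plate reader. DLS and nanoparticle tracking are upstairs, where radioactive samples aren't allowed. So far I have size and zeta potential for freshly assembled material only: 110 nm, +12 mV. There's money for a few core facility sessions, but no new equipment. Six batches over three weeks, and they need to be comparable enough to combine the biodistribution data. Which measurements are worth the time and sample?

I'd run radio-TLC, a gel, antisense content and a simple aggregation test on every batch. Your main gap is size after labeling and desalting, since a +12 mV complex could easily aggregate on the column or in PBS while passing TLC. I'd add a sterile 0.22 µm PVDF filter after desalting to remove large aggregates, and base all release tests and doses on the filtrate.

Before September, take three mock batches through the whole process with nonradioactive zirconium, including the oxalate and neutralization steps. Spend the core sessions on DLS and zeta potential, sizing after labeling, desalting and filtration, and one and two hours later. Aim for a single peak within 20% of 110 nm and PDI below 0.25. Measure antisense recovery across the filter too, since it depends on the polymer. If losses are heavy or growth continues in PBS, switch to 10 mM HEPES with 5% glucose.

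On the day, filter and then start the gel first, using 20 µL split between lanes with and without heparin, alongside free antisense. About 20 minutes on 2% agarose should show whether the oligo is retained and releasable. Meanwhile, run duplicate 2 µL spots on iTLC in 50 mM DTPA, pH 7, and require at least 95% at the origin. Colloidal zirconium also stays there, so check a chelator-free control once beforehand.

Use 10 µL for OliGreen after heparin displacement, with identically treated standards, and 5 µL, diluted, for counting. Together these give activity per microgram. For aggregation, spin 30 µL at 2,000 g for five minutes and compare supernatant counts with an equal unspun volume. A loss above 10% is a reasonable provisional failure limit, but validate the spin against DLS using good and deliberately aggregated mocks, read by OliGreen. Check pH on paper and inspect the vial. This all fits in about 50 minutes with gels and standards ready.

Fix your limits before batch one, keep injected mass within about 15% and the delay to injection constant, and spread study groups across batches. Check serum label stability and stock endotoxin once in advance. Keep the leftover sample, but don't rely on sizing it after decay, because ten half-lives is 33 days of aging.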